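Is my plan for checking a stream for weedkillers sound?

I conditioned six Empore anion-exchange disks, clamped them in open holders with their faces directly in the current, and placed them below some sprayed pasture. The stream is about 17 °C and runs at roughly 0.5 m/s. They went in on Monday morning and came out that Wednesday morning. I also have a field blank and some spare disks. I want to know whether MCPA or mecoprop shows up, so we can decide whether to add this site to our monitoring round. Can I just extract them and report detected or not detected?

Best answer: Yes, go ahead.

Uncovered disks become a problem on longer exposures. After about a week in fast river water they can start to lose their structure and become hard to handle or process at all, so longer jobs call for a protective membrane and a calibration of that assembly. Yours were out for two days, and you want a yes-or-no answer. That is well within the one to four days for which bare disks suit screening, and their faster uptake works in your favour.

Note each disk's condition, dry it, and elute it with 10 mL of 9:1 ethyl acetate/acetic acid. If you methylate the extract, evaporate all the acetic acid first. Take the field blank through the same steps, along with a conditioned spare that you have spiked and dried to check recovery.

Then compare the replicates with the blank and report each herbicide as detected or not detected during those two days. There is no reason to repeat the exposure with membranes.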